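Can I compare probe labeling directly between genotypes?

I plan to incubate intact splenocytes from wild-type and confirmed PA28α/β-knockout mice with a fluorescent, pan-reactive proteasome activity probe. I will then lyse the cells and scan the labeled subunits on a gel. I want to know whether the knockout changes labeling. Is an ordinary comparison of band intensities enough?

Compare intensities at equal protein loads, keeping probe concentration and labeling time matched across several mice per genotype.

Activity misleads when normal Suc-LLVY-AMC cleavage on mouse macrophage gradients is taken to prove that PA28 or LMP7 is present. PA28 loss hardly registers there, and LMP7 results vary among labs, so that work needs blots and local knockout checks.

You are labeling intact splenocytes of known genotype, where PA28 knockout does lower the signal. Go ahead with your comparison, and report a reproducible difference as a change in labeling.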